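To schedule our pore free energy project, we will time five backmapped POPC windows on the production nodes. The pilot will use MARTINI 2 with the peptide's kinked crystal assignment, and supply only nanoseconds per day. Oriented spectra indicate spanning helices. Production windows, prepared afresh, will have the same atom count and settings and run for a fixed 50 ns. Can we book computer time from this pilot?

Review. Benchmarks often transfer badly between machines, but yours uses the production nodes.

I also noticed that all five windows share one modelling choice, whose influence their agreement cannot reveal. Matching network layers to brain regions has that weakness, since the best layer replicates across listeners but shifts with the metric.

For that to matter, the choice must affect the quantity you report. A hinge can trap U-shaped peptides through backmapping and raise an apparently converged free energy by tens of kJ/mol. Production should therefore use a continuous helix and check peptide shapes, as labs' results are mixed.

Your pilot, however, reports only speed. With the same atoms and settings, bent and straight peptides cost essentially the same per step. Run it as written, and book time from the measured speed, window count and number of replicas.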